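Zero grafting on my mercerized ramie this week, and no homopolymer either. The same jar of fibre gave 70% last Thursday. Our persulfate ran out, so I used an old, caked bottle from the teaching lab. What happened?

The old persulfate has almost certainly decomposed. Caking means moisture got in, and damp persulfate breaks down to sulfate and bisulfate, which cannot start a polymerization. Having no homopolymer either shows that the reaction never started, and last Thursday's 70% clears the fibre.

Borrow or buy a dry, free-flowing bottle, dissolve it just before use, and repeat Thursday's conditions with a new portion of ramie. Check whether it is the potassium, sodium or ammonium salt, and match the moles. Don't compensate with extra old material, because its strength is unknown and it adds acid.

For a quick confirmation, warm two small, nitrogen-purged vials of your monomer solution to the usual temperature, one with each persulfate. Only the good one should thicken or turn cloudy within the hour. If neither does, look for an air leak or failed purge, then for inhibitor left in the monomer.

Keep the replacement tightly closed, cool and dry, and let the teaching lab know about their bottle.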